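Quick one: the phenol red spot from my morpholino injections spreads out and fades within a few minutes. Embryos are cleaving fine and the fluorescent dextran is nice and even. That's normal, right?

Yes, that's completely normal. Phenol red is a small molecule, so it diffuses and dilutes out of sight within minutes. Normal cleavage and evenly spread dextran are the signs of a good injection, so carry on, and just sort out any dim or patchy embryos before scoring.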